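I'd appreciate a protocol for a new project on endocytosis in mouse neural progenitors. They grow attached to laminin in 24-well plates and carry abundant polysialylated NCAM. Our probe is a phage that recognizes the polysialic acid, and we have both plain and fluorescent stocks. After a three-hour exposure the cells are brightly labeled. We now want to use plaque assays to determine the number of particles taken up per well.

The result depends mostly on clearing the cell surface, since phage left there also makes plaques. An acid wash may damage your progenitors yet leave phage behind, and protease digestion gives only partial inactivation. Excess soluble polysialic acid occupies the phage's binding sites so that it rinses off gently.

1. Beforehand, verify that your phage survives an hour in the lysis buffer below.
2. In every run, expose paired wells, one to be lysed and one to stay intact.
3. After exposure, rinse both twice with culture medium.
4. Add medium containing 1 mg/mL polysialic acid for five minutes at 37 °C in 5% CO₂. Do this three times in all, with fresh solution.
5. Give five PBS washes. Fix any microscopy wells at this point in 4% paraformaldehyde.
6. Detach the remaining cells with brief trypsinization, spin in tubes at 400 × g for four minutes, and wash twice in PBS.
7. Take up one pellet in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0. Vortex for ten seconds, leave for an hour at room temperature, and vortex for ten seconds again. Handle its partner alike in PBS.
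8. Titer both. Uptake equals the lysed titer minus the unlysed titer, each expressed per well.

The intact sample must give only a small share of the lysate's count. If it gives more, raise the competitor concentration or add rounds.

This approach has a narrow basis, one phage on one neuroblastoma line, so validate it in progenitors. Your fluorescent stock should vanish from cell outlines while persisting in vesicles, morphology should hold, and cells loaded at 4 °C should fall to background.

Finally, entry may continue during the fifteen warm minutes of stripping, which matters if you shorten the exposure. Phage inactivated inside cells makes no plaques, so late samples understate cumulative uptake.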